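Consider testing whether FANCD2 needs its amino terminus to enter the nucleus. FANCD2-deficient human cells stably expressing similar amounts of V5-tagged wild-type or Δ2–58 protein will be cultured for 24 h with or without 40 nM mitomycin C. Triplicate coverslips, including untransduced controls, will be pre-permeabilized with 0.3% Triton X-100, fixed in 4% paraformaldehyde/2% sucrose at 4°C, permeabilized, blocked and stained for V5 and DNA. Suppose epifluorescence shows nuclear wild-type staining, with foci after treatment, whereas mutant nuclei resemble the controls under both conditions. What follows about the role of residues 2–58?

The order of extraction and fixation determines what this staining measures. Applied to unfixed cells, 0.3% Triton releases most soluble protein from both cytoplasm and nucleoplasm, leaving mainly material bound to chromatin or other structures. A mutant excluded from the nucleus would be washed away, but so would one that entered normally and failed to bind chromatin. Both would leave nuclei resembling the untransduced controls, so extraction is sufficient to hide the very distinction being tested. Wild-type staining offers no reassurance, because its bound fraction survives.

Poor expression or loss of the tag could also give blank nuclei, but similar amounts of the V5-tagged proteins make these explanations unlikely.

The result shows that residues 2–58 are needed for detectable detergent-resistant nuclear retention and mitomycin C-induced foci. It does not establish that they are needed for nuclear entry, although defective import could cause both effects. The staining should be repeated with fixation before any detergent, ideally using confocal sections to measure nuclear and cytoplasmic signal. Predominantly cytoplasmic mutant beside nuclear wild type would support a role in import, whereas diffuse nuclear mutant that disappears on pre-extraction would indicate defective retention.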